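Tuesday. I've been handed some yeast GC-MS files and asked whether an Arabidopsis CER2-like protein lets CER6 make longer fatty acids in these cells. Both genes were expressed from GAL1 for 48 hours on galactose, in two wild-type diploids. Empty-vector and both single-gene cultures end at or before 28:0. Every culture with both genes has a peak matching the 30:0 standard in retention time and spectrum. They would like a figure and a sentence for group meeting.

Does the induction regime matter here? It would if amounts had risen with no longer product, because galactose induction can hide extension, as happens with maize pairs. Then I'd repeat with GPD on glucose for 72 hours. But 30:0 is already there, in both strains, and no control has it. Nothing needs recloning to answer this question.

I'll integrate the peaks as usual, plot each chain length by construct, and put the culture conditions in the legend. My sentence will be: "The accessory protein enables CER6 to produce 30:0 in yeast."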